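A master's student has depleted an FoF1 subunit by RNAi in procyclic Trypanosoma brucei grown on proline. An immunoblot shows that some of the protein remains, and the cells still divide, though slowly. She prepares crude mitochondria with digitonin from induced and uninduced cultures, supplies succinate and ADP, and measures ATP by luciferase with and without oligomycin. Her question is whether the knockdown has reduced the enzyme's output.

**Question 1. When is oligomycin a poor probe for a partial FoF1 defect, and is this such a case?**

It discriminates poorly in viability assays on bloodstream-form cells that keep growing after knockdown. Those cells hydrolyze imported ATP to maintain their membrane potential and have far more enzyme than they need. Even heavy depletion changes their oligomycin EC50 only modestly, whereas blocking ATP import with carboxyatractyloside reveals a much larger difference.

Her cells are procyclic. Their enzyme runs forward and makes ATP, so the carrier is not supplying it with ATP to hydrolyze. She is also measuring its product directly. Her usual assay is appropriate.

**Question 2. How should she carry out the comparison?**

She should prepare both samples side by side and match their protein content. Each is divided into reactions containing succinate, ADP and phosphate, with either saturating oligomycin or its solvent. A reaction without succinate shows the background. She should stop the reactions while ATP is still accumulating linearly and convert luminescence to ATP with a standard curve.

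For each sample, the FoF1-dependent rate is the rate with solvent minus the rate with oligomycin. The fraction remaining is the induced FoF1-dependent rate divided by the uninduced one. She should repeat this with at least three independent inductions and report the mean with its uncertainty. The subtraction matters because these preparations can also make ATP by other routes.

**Question 3. What can she conclude if the fraction is reproducibly below one?**

She can conclude that the knockdown lowers ATP production by oxidative phosphorylation under these conditions. The fraction does not count the remaining complexes, because the rate also depends on respiration and nucleotide transport. A blue native immunoblot will show whether assembled enzyme has been lost. A carboxyatractyloside viability titration is unnecessary, and its interpretation in bloodstream cells cannot be assumed to hold for hers.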